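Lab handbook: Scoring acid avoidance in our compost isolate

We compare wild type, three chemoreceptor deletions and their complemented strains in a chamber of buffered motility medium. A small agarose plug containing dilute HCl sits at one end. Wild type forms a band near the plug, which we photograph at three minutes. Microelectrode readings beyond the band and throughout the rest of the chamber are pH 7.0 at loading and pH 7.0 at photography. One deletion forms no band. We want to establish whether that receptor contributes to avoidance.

Use the standard band assay. It becomes misleading when the acid dose lowers pH throughout the chamber, because a mutant may then fail to band in the acidified medium despite being able to flee a gradient. That situation calls for filming the first seconds around a tiny acid source. Here the surrounding medium stays at 7.0, so the cells face a local gradient against an unchanged background.

1. Load all strains at the same density and growth stage, since both affect how visible a band is.
2. Confirm that each strain swims normally, because poor motility also prevents banding.
3. Run a salt plug and a motile, nonchemotactic strain, to exclude responses to chloride and passive accumulation.
4. Photograph at three minutes and measure band intensity in independent cultures, so that one poor preparation cannot decide the result.
5. Check that complementation restores the band, which ties the defect to the deleted gene.

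If these checks pass, report that the receptor is required for normal acid avoidance under these conditions. Whether it detects protons directly is a separate question.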